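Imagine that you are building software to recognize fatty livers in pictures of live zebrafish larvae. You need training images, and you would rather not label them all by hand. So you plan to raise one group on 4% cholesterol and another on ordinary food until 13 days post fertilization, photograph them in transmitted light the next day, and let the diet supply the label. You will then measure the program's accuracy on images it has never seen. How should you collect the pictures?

A cholesterol-fed larva does not always have a dark liver, and how often it does depends on when you look. On day 14, expect a clear liver in roughly a quarter to a third of them, with or without a day's fast. Look on day 15, after two days without food, and almost every one is dark. Larvae on ordinary food stay clear through that same fast.

Think about what the earlier pictures would do to your software. A large minority of the positive examples would lack the very feature you want it to learn. You would penalize it for calling a clear liver clear, and it might turn to irrelevant clues, such as body size. Your test images would carry the same mismatch, and collecting more would not reduce its share.

You might suggest doubling the cholesterol. But at 8%, about a third of fed larvae still show clear livers. The thing to change is the timetable.

So split each clutch in two. From day 6 to day 13, give one half food with 4% added cholesterol by weight, twice a day, and give the other half the same preparation without the addition. Then stop feeding both for 48 hours. Photograph on day 15, keeping exposure and white balance fixed. As a simple benchmark for your program, calculate the mean gray value of each liver divided by that of the muscle next to it.

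Start with a single clutch, and have someone who does not know the diets call each liver dark or clear. Should the calls match the diets poorly, inspect the food preparation, make sure the larvae are eating, and look for lipid with Oil Red O. Once the calls match almost perfectly, collect the full training set on day 15, and write the same two-day fast into the instructions for everyone who will use the software.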